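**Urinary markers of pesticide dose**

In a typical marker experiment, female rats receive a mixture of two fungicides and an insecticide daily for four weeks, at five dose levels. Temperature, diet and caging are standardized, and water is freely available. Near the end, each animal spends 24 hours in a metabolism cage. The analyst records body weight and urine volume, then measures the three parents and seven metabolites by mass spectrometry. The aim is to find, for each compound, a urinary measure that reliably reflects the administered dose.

Use concentration by default. Although amount excreted appears more rigorous, it can correlate less well with dose for more than half of such a panel. Parents and lipophilic metabolites are most likely to deteriorate. Polar metabolites may gain a few hundredths in R², leaving most of their scatter unexplained, or may deteriorate too.

The probable explanation is that standardized husbandry and a complete daily cycle have already smoothed out much of the variation in dilution. Animals still differ in absorption and metabolism, and samples differ in recovery. Measured volume corrects none of this and has collection errors of its own. A mediocre fit is therefore poor evidence of a dilution problem.

Evaluate the conversion separately for every compound.

1. Determine whether urine volume depends on dose. Where it does, conversion also reshapes the dose response.
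2. Compute A = C × V, where C is concentration and V is volume. When dosing is per kilogram and weights vary, compute A divided by body weight as well.
3. Restrict the data to detected values, and express log C and log V as deviations, c and v, from their dose-group means. The residual variance of log A equals Var(c) + Var(v) + 2Cov(c,v).
4. Estimate the slope of c on v. Flow-independent concentration gives zero, and simple dilution gives −1. Amount has less log-scale scatter only when the slope is more negative than −0.5.
5. Regress both measures on dose in the same animals. Bootstrap animals within dose groups to place an interval around the difference in R². Without a convincing increase, retain concentration.
6. Examine rank correlation and the separation of successive doses, watching for a plateau at the highest levels.

The magnitudes above are provisional and should be checked by this procedure. They do not transfer to spot urine, people with varying hydration or treatments affecting the kidney. Mass balance and excretion fractions always require amounts, whichever measure fits better.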